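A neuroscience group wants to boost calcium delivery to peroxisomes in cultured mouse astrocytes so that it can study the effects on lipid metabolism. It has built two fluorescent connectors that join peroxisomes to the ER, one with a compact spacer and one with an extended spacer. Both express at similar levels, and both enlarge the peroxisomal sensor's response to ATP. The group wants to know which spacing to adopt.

Write uptake as U = f(N, T, P, G), representing native contact, connector on peroxisomes, peroxisome position and gap. A spacer can change T, P and G together, so equal expression cannot isolate G. High N can also conceal unequal connectors.

Therefore, test both connectors and a non-bridging control with ACBD5 intact and depleted. Calculate D = U(extended) − U(compact) in each background, at comparable peroxisomal fluorescence and distance from the nucleus. Test whether depletion changes D across independent cultures.

Evidence is thin, so first verify that depletion detaches astrocyte peroxisomes. Crediting spacing also requires electron microscopy.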